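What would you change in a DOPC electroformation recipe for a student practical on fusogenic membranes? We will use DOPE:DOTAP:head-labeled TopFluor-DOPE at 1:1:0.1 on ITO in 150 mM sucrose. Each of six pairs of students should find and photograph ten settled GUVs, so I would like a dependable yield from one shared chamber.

Most people would plasma-clean the slides and turn up the voltage and frequency. With this mixture, that alone gives a few multivesicular objects that won't settle, while the unchanged DOPC recipe gives no GUVs at all.

Keep those adjustments, but chill the chamber to 3 ± 1 °C, which is what gets GUVs to form. Swell for three hours at that temperature, with the amplitude raised further for yield. Before the course, increase the amplitude over successive cold runs until one chamber supplies all six pairs, and use that setting on the day.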